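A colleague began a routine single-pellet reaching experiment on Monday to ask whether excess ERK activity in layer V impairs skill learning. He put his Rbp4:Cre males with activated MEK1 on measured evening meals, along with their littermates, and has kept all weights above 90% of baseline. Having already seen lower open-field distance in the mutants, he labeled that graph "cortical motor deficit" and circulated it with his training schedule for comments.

**Review:** Return the animals to unlimited chow today. This cross also activates MEK1 in the liver and enlarges it, and mutants can fall ill or die even above your weight cutoff. Assess their condition daily and refer any sick mouse to the veterinarian.

Restart healthy mice of both genotypes with just 2-4 hours without food, beginning at two, followed by one 5-minute session a day. Relabel the graph "lower spontaneous activity" and mention liver pathology as a possible cause. Littermates lack both the cortical and hepatic changes, so they cannot separate them.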